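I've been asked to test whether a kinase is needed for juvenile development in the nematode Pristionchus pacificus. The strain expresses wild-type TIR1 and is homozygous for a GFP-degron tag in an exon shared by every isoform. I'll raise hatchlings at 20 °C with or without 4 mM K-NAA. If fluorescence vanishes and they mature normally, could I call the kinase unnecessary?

The obvious worry is an untagged isoform, but the shared exon disposes of that.

What remains is a negative obtained with a lone inducer. Making a protein invisible needn't stop it working everywhere, so healthy adults might lead me to dismiss a kinase they require. In C. elegans, IAA and K-NAA can differ as widely as arrest and no arrest, for no known reason, and fluorescence doesn't foretell which is stronger. I can only suspect the same of Pristionchus, but it's easy to check.

I'll run 4 mM IAA against matched ethanol alongside 4 mM K-NAA against plain medium, first making sure that the TIR1-only parent tolerates all four. I'll follow at least 100 synchronized animals per condition to adulthood, checking gonads and GFP in several tissues. Repeatable arrest on either auxin, with healthy controls, would indicate a need. Only depletion with normal development on both would justify "no requirement detected".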